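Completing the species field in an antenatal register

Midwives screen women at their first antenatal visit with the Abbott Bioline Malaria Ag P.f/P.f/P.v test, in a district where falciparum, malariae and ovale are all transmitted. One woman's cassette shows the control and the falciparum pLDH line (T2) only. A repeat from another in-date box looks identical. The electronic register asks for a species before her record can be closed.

Possible cause: T2 also reacts with malariae and ovale, and appears usually to be their only test line. Repeating the test cannot distinguish them from falciparum.

Action: Record "malaria positive, species unresolved", adding that option if necessary. Never select falciparum as a placeholder. Save a blood spot, then treat without delay under national pregnancy guidelines, covering possible falciparum. Update the record after four-species PCR or expert microscopy.

Check: Not every laboratory finds this cross-reaction, and it may be rarer at low parasite densities, so audit your clinic's line patterns against PCR.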